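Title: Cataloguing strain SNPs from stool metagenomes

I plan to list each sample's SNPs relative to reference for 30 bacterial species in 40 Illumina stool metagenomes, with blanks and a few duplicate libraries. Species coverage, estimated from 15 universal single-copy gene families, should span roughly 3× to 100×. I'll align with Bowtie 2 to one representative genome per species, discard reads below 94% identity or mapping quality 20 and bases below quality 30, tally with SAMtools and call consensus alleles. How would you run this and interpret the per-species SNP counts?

Let's follow a DNA fragment carrying a true SNP. Its cell is lysed, and it is sheared, ligated and loaded with its allele essentially unchanged. Then it competes for a place on the flow cell. If its species is at 100×, plenty of copies get read. At 3×, there may be one or none, and we cannot list a SNP we never saw.

How large is that effect? With idealised Poisson sampling at 3×, about 5% of sites get no reads, only 58% get at least three, and 18% get at least five, before filtering. At 100×, nearly every mappable site passes. Identical strains could therefore differ about fivefold in SNP count under a five-read minimum. Accepting single reads swaps this for false calls, since errors and minority alleles go unopposed. At quality 30, errors can reach roughly one per thousand singly covered sites. Duplicate libraries at similar depth would share the bias.

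Next our fragment meets the aligner. At 150 bases, it survives with up to nine mismatches. A strain 1–2% from the reference loses few reads outside variable regions, so this is usually a smaller effect, although strains near the species boundary will look closer than they are.

So raw counts will partly track abundance, and we shouldn't read them as strain divergence. We would run the alignment as planned, but record every site as reference, alternative or uncallable, requiring perhaps five filtered reads and 80% agreement. We would compare only species–sample pairs above roughly 10×, reporting SNPs per callable base over shared core sites, and mark the shallower lists as incomplete. Downsampling a few 100× cases to 3×, 10× and 20× will show where that rate stabilises. The resulting rate measures the dominant strain's distance from that particular reference, so differences between species also reflect which reference we chose.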